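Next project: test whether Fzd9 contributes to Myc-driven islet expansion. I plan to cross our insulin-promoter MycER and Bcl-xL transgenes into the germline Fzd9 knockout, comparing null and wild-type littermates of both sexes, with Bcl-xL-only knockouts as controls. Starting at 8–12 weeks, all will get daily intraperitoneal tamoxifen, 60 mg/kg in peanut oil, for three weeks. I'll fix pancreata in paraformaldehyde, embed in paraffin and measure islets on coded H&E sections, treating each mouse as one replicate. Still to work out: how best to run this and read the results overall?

The comparison requires Myc to be switched on equally in both genotypes. If Fzd9 loss lowered MycER expression or stability, smaller islets could reflect weak induction. That would require a substantial fall in functional protein, however, and there is little reason to expect one: the transgene uses an insulin promoter, Fzd9 is not an established requirement for that promoter, and littermates share the same insertion. Staining for nuclear MycER and a Myc target after a few days of dosing would be sufficient confirmation.

Tamoxifen also acts on endogenous oestrogen receptors and can alter weight and glucose handling, while repeated intraperitoneal oil can inflame the pancreatic surface. Every group receives both, and their effects on islet size should be small beside the manyfold expansion expected from Myc with Bcl-xL. The treated Bcl-xL-only knockouts would expose any large Myc-independent effect. Fixation and paraffin processing shrink tissue, but similarly across genotypes processed together, and H&E outlines islets adequately.

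The design is sound as planned. Keep transgene dosage matched, balance sexes and ages, record weight and glucose, and collect tissue at a fixed interval after the last dose, ideally within a day, because expansion regresses once MycER switches off. Sample systematically through each pancreas and report both mean islet area and islet fraction of pancreatic area per mouse, since enlarged islets can merge. Bcl-xL-only wild-type littermates from the same crosses would complete the baseline comparison.

Wild-type double transgenics should show marked expansion. Clearly less expansion in nulls, with comparable baseline islets, would support a contribution of Fzd9, while similar expansion with a tight interval would argue against a major requirement over three weeks. Ki67 and cleaved caspase-3 staining could help explain a difference, although a germline knockout cannot establish that Fzd9 acts within the beta cells themselves.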